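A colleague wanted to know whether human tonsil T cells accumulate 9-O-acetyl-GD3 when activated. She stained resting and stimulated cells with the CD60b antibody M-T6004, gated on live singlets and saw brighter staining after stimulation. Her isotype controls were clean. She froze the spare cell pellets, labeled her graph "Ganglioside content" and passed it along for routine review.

The label claims more than staining shows, because this antibody can also bind glycoproteins. In pre-B leukemia lysates, both it and D1.1 reveal many bands, including one near 75 kDa and one near 100 kDa containing sialylated nucleolin. Whether her T cells share that pattern needs checking. She should run a Western blot of the spare pellets with M-T6004, since protein-bound O-acetyl sugars can withstand electrophoresis and transfer. To claim more ganglioside, she needs mass spectrometry of lipids extracted without alkali. Meanwhile, the graph should read "CD60b reactivity."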